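Dear colleague,

A bacterial proteomics researcher would naturally assume that dead cells and plentiful protein mean successful extraction. Yet brief acid treatment of Staphylococcus aureus delivers both while revealing far fewer peptides than bead-beating, possibly because some wall survives. A method proven on easily opened material can quietly underperform on something better protected.

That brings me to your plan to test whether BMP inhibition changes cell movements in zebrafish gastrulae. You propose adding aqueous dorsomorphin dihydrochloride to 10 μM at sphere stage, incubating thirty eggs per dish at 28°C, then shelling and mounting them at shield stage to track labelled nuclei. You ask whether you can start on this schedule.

During that incubation your cells are protected too, and a chemical that gets through incompletely will seem to have little to act on. For the acid, read your inhibitor, and for the wall, the chorion. You could obtain beautiful, nearly normal tracks and wrongly decide that BMP hardly influences movement.

Please move dechorionation ahead of dosing. This formulation moderately dorsalizes naked embryos, but its effect is reported to be far smaller inside chorions. They probably keep some drug out, although the evidence is slight and the mechanism untested.

At about 3 hours, digest both groups in 0.5 mg/mL pronase, stopping as the first chorions give way. Wash three times in E3 and keep them submerged on thin agarose. Then dose at sphere as planned, keep the drug present during imaging, and check that treated siblings are elongated at early somite stages.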